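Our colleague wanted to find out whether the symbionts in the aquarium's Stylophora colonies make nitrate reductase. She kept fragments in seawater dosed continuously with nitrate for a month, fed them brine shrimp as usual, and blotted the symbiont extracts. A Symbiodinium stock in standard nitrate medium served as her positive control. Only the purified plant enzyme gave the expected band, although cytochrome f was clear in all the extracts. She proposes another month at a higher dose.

She should replace the long exposure with nitrogen depletion followed by a few hours of nitrate in the light. Constantly supplied symbionts can give empty lanes while still assimilating nitrate, and her culture control shares that weakness.

I would establish the control first. At least three growing cultures should spend four days without nitrogen, then receive 500 μM nitrate at about 150 μmol photons per square metre per second. She should compare three-hour and six-hour harvests with replete and starved samples, and with parallel portions given 500 μM ammonium or no nitrogen.

The fragments should go unfed for two weeks and spend 24 hours in nitrogen-depleted seawater before receiving 50 μM nitrate. Samples taken at zero, three and six hours need prompt processing. Any band will probably be weak at three hours and fading by six, and unenriched fragments may show one too.

Evidence in corals is limited, so a small pilot is sensible. Even a convincing band would need activity or isotope data before she could claim assimilation.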